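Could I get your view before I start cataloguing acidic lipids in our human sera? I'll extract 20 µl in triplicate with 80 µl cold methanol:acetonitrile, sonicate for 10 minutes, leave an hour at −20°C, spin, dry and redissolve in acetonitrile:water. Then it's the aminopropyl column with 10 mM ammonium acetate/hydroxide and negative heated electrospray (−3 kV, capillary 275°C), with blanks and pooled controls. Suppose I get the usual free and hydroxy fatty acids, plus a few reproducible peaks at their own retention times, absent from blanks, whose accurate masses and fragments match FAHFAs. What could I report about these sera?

You could report that these sera contain free fatty acids, hydroxy fatty acids and putatively identified FAHFAs, the last assigned by accurate mass and fragmentation.

I do wonder whether you could be making the esters yourself, since both building blocks are present and blanks wouldn't reveal that. But esterification needs an activated acid, a catalyst or sustained heat, and you have dilute acids in cold, watery solvent with only brief sonication. Methanol also vastly outnumbers the hydroxy fatty acids as a competing alcohol. Drying concentrates things, but a gentle dry-down shouldn't drive appreciable coupling.

What about the heated source? Anything formed there, including a fatty acid dimer, arises after the column, so it would appear where its precursors elute. Your peaks have their own retention times, which means they went through the column as separate molecules.

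So I'd list them as serum constituents, giving the fatty acid and hydroxy acid composition that the fragments support, such as PAHSA, and leaving the ester position unassigned unless you match it to standards.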